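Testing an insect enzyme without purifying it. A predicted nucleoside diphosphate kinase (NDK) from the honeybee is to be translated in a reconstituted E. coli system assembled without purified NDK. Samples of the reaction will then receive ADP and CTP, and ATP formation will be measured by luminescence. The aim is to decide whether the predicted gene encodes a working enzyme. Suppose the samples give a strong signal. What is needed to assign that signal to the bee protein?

ATP accumulates whenever any enzyme in the sample phosphorylates ADP. Newly translated NDK does so using CTP, but the translation components can supply similar activity, probably because traces of host NDK accompany them through purification. Adenylate kinase also gives a signal, using ADP alone. Leaving out purified NDK therefore does not establish a clean background.

**Omit trigger factor.** This is the main step, because preparations of the chaperone can carry high NDK-like activity that stringent repurification does not reduce. The persistence is known from one laboratory's preparation and protocol, and other batches, including commercial ones, should be treated as possible carriers. Peptide synthesis proceeds without it. Products that need it for folding are untested in the cleaned system, so a negative result would not prove the bee gene inactive.

**Repurify the other proteins.** Pass them through two successive affinity columns in stringent buffer.

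**Wash the ribosomes.** Prepare a base of 20 mM HEPES-KOH pH 7.6, 6 mM magnesium acetate and 7 mM 2-mercaptoethanol. Dilute the ribosomes 20-fold in base supplemented with 0.33 M KCl, 1% Triton X-100 and 1 mM DTT. Centrifuge at 150,000 g for 2 h at 4°C, rinse the pellet, dissolve it in base with 30 mM KCl, and repeat. Then dilute tenfold in low-salt buffer and concentrate on a 30 kDa filter, three times. Practical experience suggests a lower translation yield after cleanup.

**Measure what remains.** To trace lingering background, incubate each component at twice its working concentration with 2.5 mM ADP, with and without 1.25 mM CTP, for 2 h at 37°C. Use 100 mM HEPES-KOH pH 7.6, 70 mM potassium glutamate, 0.375 mM spermidine and 11 mM magnesium acetate. Compare CTP-dependent ATP formation with a blank and with 1.6 and 16 nM NDK standards.

Run the cleaned system with and without bee mRNA, expecting some activity in the control, and credit the bee enzyme with the CTP-dependent ATP formed above that level.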